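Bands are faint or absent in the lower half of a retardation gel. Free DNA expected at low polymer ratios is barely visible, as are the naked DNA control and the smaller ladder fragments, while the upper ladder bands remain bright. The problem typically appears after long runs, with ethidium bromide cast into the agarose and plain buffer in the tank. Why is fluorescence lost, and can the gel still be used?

The lower gel has most likely run out of ethidium. The dye is positively charged and migrates towards the cathode, opposite to the DNA. With none in the tank to replace it, a depleted zone spreads upwards from the bottom, and DNA entering it loses its stain. The faint ladder and naked control show that the polymer is not responsible.

The gel can usually be rescued. Soak it in 0.5 µg/mL ethidium bromide in water or running buffer for 20 to 30 minutes with gentle rocking, rinse in water for 10 to 20 minutes, and image again. Do this promptly, before the bands diffuse. Judge retardation only from the restained image, since invisible free DNA makes complexation appear complete at too low a ratio.

If the bands do not return, check the tracking dye and count the ladder bands, as the DNA may have run off the end. A gel that has lost its naked control needs repeating.

Next time, add 0.5 µg/mL ethidium bromide to the tank, stain after running, or shorten the run. About 30 to 45 minutes at 5 V/cm in 0.8% agarose is usually enough. Wells may remain dark at high polymer ratios because tightly condensed DNA excludes the dye.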